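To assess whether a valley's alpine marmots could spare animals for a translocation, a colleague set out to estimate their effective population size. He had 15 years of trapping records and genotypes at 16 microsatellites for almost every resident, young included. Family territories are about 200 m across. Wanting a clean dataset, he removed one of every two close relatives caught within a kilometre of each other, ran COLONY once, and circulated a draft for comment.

Data like these arise when traps catch whole households, including offspring that have yet to leave. Some thinning is sensible, but a kilometre spans five territories. Although fewer siblings should mean higher effective size (Ne), thinning a near-census beyond territory scale can lower the estimate, possibly by a third or more. The evidence is thin, comes from wolves and leaves the cause unsettled, so he should check as follows.

1. Split the records into periods of one marmot generation.
2. Simulate pairs of known kinship from the valley's allele frequencies to choose a first-degree threshold.
3. Thin those pairs only within about 200 m. This is the most important change.
4. Run full-likelihood COLONY, allowing for extra-pair paternity and keeping sample size of the same order as Ne.
5. Repeat at 100, 400 and 1,000 m, listing every estimate and sample size. If equally large random subsamples show the same fall, suspect sample size. Differences among cutoffs are never population trends.
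6. Calculate Ne = (kN − 1)/(k − 1 + V/k), where N counts territory-holding adults, and k and V are the mean and variance of lifetime offspring that win territories. Use completed lives only. Prefer the distance that follows this benchmark across periods, comparing with each period's last years if numbers are growing. Pack counts roughly serve for European wolves, but marmot family counts would need calibration.
7. Cross-check with linkage disequilibrium estimates. Pooling structured populations can depress these severalfold, so work within local genetic groups that fit inside a circle with a radius of twice the mean local dispersal distance. Sum them if FST is below about 0.2, and look for rough agreement with COLONY.

The translocation decision should wait for these runs.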